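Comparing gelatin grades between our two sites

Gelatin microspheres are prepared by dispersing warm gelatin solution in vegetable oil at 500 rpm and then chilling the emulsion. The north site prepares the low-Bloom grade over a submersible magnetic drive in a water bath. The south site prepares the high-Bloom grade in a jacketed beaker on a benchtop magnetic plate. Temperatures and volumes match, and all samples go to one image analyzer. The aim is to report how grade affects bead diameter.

Each grade has been made on its own model of stirrer, and stirring is what sets the droplet size. Models showing the same rpm can yield means that differ by around a third, so the apparent effect of grade may belong to the equipment.

1. Mark the existing comparison as changing both grade and apparatus. Give the sizes without assigning a cause, even if the more viscous gelatin makes larger beads as expected.

2. Do not waive further runs because replicates agree or because 1/rpm scaling implies an unbelievable speed mismatch. Replicates inherit their drive's bias, and nominal speed does not describe the agitation delivered.

3. Send at least one grade to the other site, and preferably complete the comparison on one drive. Fix the vessel, bar and any dispensing needle, since these can also change size.

4. Designate one recipe as the reference. Characterize it with three independent batches and no fewer than 200 beads, and repeat it whenever hardware changes, so that equipment shifts become visible.

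5. If both sites must contribute, have each prepare both grades. Fit log(mean diameter) = grade + stirrer + interaction, treating batches as replicates. The stirrer term will also absorb other differences between sites.

6. Look for the grade effect on each drive. Where its magnitude differs, report both estimates, because an average would describe neither setup.

7. Optimize only after fixing the apparatus. Begin with speed and gelatin concentration, which are likely to be the strongest controls. Then compare several surfactant levels and examine shape, which a diameter alone can conceal.

8. Determine any offset in your own oil at your working speed. The evidence for stirrer bias is narrow and supplies no correction factor or ranking of drives. Expect less concern if a homogenizer forms the droplets and the drive merely keeps them suspended.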